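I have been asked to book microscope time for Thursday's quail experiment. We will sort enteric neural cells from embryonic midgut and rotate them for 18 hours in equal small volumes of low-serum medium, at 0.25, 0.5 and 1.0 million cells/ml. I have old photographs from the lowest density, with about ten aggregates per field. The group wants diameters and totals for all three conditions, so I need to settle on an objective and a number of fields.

My instinct is that more collisions will make bigger balls, or that self-limiting growth will hold size constant. Both would mislead me at the top density. I should expect similar diameters in the lower two conditions, then smaller and far more numerous aggregates at 1.0 million.

These cells barely divide, so at equal packing the count ratio is the density ratio, times the ratio of fractions incorporated, divided by the ratio of mean cubed diameters. If diameters fell by a fifth with equal incorporation, four times the cells would give 4/0.8³, or about eight times the aggregates. That fifth is my guess. The evidence comes from one laboratory, so I will pilot both extremes and repeat with independent preparations.

The densest tube decides my objective, starting at 20× phase contrast. The sparsest decides my fields. Ten per field would mean five fields to reach 50 aggregates, but I must recount at the chosen magnification. For totals I will tile whole samples, tallying tiny or loose clusters separately so that my inclusion rules cannot hide a drop in size.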